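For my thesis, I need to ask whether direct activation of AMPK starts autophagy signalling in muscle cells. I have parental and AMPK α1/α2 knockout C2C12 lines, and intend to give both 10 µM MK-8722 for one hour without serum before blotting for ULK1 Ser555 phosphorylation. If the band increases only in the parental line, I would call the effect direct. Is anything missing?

You need a dose that leaves the mitochondria working normally. Your planned treatment suppresses respiration in C2C12 cells, which probably raises AMP and gives AMPK a second, indirect stimulus. The knockout removes both routes, so a vanishing band would show that ULK1 phosphorylation needs AMPK without showing how AMPK was activated.

Respiration is unaffected at 1 µM, so try that first. In parental cells, compare vehicle with 0.1, 0.3, 1, 2.5 and 10 µM for your serum-free hour, equalising DMSO. Use phenformin as the stressed comparison, and blot for phospho-ACC and AMPK phospho-Thr172.

Pick the start of the phospho-ACC plateau if it comes before any Thr172 increase. A simultaneous increase is only a warning, because this drug class also protects Thr172 from phosphatases. In that event, measure AMP/ATP at your intended dose. Step down or change activators if the ratio is elevated, and otherwise accept the dose for now.

Bring in the knockout for the ULK1 experiment, treating both lines with the smallest dose that strongly phosphorylates ACC in parental cells without detectable stress.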